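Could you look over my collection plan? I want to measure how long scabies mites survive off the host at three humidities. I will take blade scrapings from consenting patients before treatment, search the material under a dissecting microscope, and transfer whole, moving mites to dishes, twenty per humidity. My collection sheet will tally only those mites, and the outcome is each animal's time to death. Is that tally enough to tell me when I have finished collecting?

Yes, it is. Counting only whole specimens causes trouble when the question is whether a scraping contains scabies material, because many scrapings hold pieces of mite or eggshell with no intact mite or egg, and these can end up scored negative. Your tally answers a different question, namely how many living animals you have to test. A detached leg or an empty shell has no survival time, so leaving it out costs you nothing. Confirm movement at transfer, start the clock, and collect until each humidity has its twenty intact, live mites.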